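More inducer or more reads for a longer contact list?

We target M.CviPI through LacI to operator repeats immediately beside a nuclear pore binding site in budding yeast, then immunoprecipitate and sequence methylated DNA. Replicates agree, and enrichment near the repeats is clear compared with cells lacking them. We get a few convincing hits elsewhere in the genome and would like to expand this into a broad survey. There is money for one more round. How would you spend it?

I would spend it on a new insertion. Find the Mlp1 peaks flanking your locus and put the 256-repeat array where the nearest one is 7–9 kb away. Compared with a position inside about 3 kb, that typically multiplies the distant hits several times over, and the gain can exceed tenfold.

Your nearby enrichment shows that the enzyme works, but says little about how much of the genome it visits. Repeats adjoining a pore attachment are probably confined to a small space. Extra reads cannot reveal encounters that never happened, and extra inducer risks raising background from untargeted enzyme. Keep induction weak, for around two hours, at the dose giving the best local enrichment over your control.

Hold on to the current data, since those few hits are likely your closest partners. See whether they rank near the top in the new strain, and test some newcomers by targeted 3C. Hi-C usually misses these contacts.

Treat the recommended distance as approximate, since insertion sites differ. Running old and new strains together will show the gain at your locus.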